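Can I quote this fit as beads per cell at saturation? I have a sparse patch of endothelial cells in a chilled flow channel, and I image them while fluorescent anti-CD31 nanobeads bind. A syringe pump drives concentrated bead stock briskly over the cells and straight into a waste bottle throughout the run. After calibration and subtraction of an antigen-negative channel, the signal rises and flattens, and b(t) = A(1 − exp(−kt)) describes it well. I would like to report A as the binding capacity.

Yes, report A with its uncertainty as the capacity under your conditions. A plateau can mislead when cells sit in one batch of beads, possibly because the minority that bind well run out while most beads remain free. In that case, you would repeat the incubation with fresh beads until loading stopped rising. Your pump, however, sends the suspension past the cells once and then to waste. They meet unused beads throughout, so an exhausted suspension cannot explain the flattening. Your usual fit is appropriate, and extra incubations are unnecessary.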